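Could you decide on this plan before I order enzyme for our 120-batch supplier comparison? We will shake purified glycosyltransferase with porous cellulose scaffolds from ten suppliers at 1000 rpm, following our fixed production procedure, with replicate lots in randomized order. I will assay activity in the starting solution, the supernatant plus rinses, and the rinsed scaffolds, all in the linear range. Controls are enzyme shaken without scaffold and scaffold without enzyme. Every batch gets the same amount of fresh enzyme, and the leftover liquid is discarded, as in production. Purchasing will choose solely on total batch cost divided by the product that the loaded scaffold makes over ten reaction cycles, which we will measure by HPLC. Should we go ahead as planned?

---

The figure purchasing will use is batch cost divided by product made over ten cycles. For that product to appear, enzyme has to survive shaking, attach, stay attached and receive substrate through the pores. I want to see whether any of those steps could make the figure misrepresent a supplier's real value.

Shaking at 1000 rpm could inactivate enzyme at the air interface, and scaffolds might either protect it or worsen the damage. The scaffold-free control would then misstate the loss in the real mixture, and activity missing from the supernatant could be mistaken for binding. That would matter if I were ranking immobilization yields. But that calculation never enters the purchasing figure, and production uses the same shaking, so a scaffold that protects the enzyme deserves its advantage.

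Slow diffusion through pores could likewise make a well-loaded scaffold look poorly loaded, even in a linear assay. Yet that scaffold really would make less product, and HPLC measures the product directly. Leaching and gradual inactivation also show up over the ten cycles, which is the span purchasing has chosen.

What about the cost side? A scaffold that binds little enzyme might be unfairly penalized if the remainder could be reused. Here every batch receives the same fresh amount and the liquid is discarded, just as in production. Unbound enzyme and destroyed enzyme therefore cost exactly the same, and charging for the full amount is correct.

Could cellulose contribute a false signal? The scaffold-only control addresses that, and chromatography separates product from most interfering material. Could one good lot or a weakening enzyme stock favor a supplier? There are twelve batches per supplier, with replicate lots in randomized order, and starting activity is measured, so neither is a persuasive source of bias.

The doubts that remain affect only the explanation of why a scaffold wins, while the choice rests on a direct measurement under production conditions. I am confident the plan answers the question being asked. The enzyme should be ordered and the comparison run as planned.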